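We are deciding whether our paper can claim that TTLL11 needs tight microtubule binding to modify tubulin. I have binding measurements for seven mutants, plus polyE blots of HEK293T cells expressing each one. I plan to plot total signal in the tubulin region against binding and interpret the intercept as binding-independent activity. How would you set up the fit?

Remeasure β-tubulin alone before fitting anything. In these cells, TTLL11 also glutamylates an unknown protein between α and β, and binding mutants continue to modify it. That could create your intercept, even after empty-vector subtraction. Separate the bands, identify both tubulins with their own antibodies, and exclude the intervening signal, which is easily mistaken for β. Divide β polyE by total tubulin, subtract the empty-vector ratio, scale to similarly corrected wild type, and fit comparably expressed mutants. Evidence for this band is qualitative, so check that it persists in your weakest binder.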